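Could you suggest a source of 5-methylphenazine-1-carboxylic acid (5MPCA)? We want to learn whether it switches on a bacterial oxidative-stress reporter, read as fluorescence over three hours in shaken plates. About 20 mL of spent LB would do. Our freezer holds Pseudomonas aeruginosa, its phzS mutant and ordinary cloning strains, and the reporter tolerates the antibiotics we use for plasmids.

The tempting choice is the mutant, because PhzS turns 5MPCA into pyocyanin. That choice treats a pathway diagram as an inventory. Losing a late step stops the final product, but the preceding compound collects only if it is still made and nothing else removes it.

Overnight LB supernatants of P. aeruginosa phzS mutants can contain very little 5MPCA. Production might need part of PhzS, or the cells might convert the compound further, and the matter is unresolved. A dark reporter could then be misread as indifference to 5MPCA, while a bright one could be responding to other secretions. Not every lab finds the same, so measure whichever source you use.

I would express phzA-G, phzM and phzS with a frameshift at nucleotide 998 constitutively in E. coli K-12, from a low- to medium-copy plasmid. Grow it overnight in shaken LB at 30 °C under selection, spin at 7,000 × g for five minutes and filter at 0.22 µm. Look for m/z 239.0815 by positive-mode LC-MS, alongside empty-vector filtrate. Fresh dithiothreitol at 5 mM increases antibacterial activity, but could itself affect a redox reporter, so run both filtrates with and without it, and test it alone.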